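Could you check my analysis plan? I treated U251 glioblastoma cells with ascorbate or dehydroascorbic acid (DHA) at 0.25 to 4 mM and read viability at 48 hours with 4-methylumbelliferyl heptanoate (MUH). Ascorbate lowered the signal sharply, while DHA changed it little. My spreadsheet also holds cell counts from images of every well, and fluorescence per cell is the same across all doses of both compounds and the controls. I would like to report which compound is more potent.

MUH measures total esterase activity, so it follows cell number only while activity per cell holds steady. A flat DHA curve can mislead when cells become fewer without the fluorescence falling. Your signal per counted cell is constant across both treatments, so you can take the curves at face value.

Calculate percent of control as 100 × (treated − blank) / (untreated − blank), and plot it against dose with the variation between replicates. Report that ascorbate is more potent and that DHA had little effect on cell number under these conditions.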